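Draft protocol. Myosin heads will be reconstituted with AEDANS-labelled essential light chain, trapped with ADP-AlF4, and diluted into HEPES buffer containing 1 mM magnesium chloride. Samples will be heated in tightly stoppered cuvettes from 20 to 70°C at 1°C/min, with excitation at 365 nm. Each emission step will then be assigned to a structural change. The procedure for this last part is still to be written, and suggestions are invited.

Comments. Evaporation is the obvious hazard of a long ramp, but the stoppers cover it.

The missing section must allow for the labelled part leaving the whole. A probe on a liberated subunit is still surrounded partly by protein, so liberation can mimic the signal usually credited to burial.

For this light chain, a small body of spectra suggests a move from 491 nm bound to 486 nm free. Expect a blue step near 50–53°C, which could easily be misassigned to aggregation. Its likeliest source is release from the heavy chain during regulatory-domain melting, so the assignment should rest on the free chain's measured behaviour. I suggest these steps.

1. Before heating, record spectra of free and bound labelled chain in the same buffer.
2. Heat each on the same ramp, following I450/I535. The free chain should give no step.
3. Withdraw aliquots from a parallel sample of heads during heating, cool them, spin at 140,000 g for 20 minutes, and run the supernatants on gels.
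4. Record probable release if the step runs towards the free spectrum, occurs only in the complex, and light chain remains soluble after the heavy chain has pelleted.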